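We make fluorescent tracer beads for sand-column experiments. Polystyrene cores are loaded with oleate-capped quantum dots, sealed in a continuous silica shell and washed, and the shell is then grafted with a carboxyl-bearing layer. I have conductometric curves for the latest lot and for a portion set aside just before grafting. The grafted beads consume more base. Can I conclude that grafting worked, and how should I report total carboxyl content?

Curves like these arise because added hydroxide changes which ions carry the current. Conductivity first falls as free strong acid is neutralized, changes gently while weak acids lose their protons, and climbs once base is in excess. The width of the middle region counts the weak acid groups.

That count can mislead when oleate-capped dots are loaded into beads that already bear carboxyls. Those dots collect at the surface, apparently blocking sites while adding titratable ligands. Yours were sealed under silica before any carboxyls were introduced, so they cannot occupy the new layer. Ordinary titration answers your question.

1. Wash grafted and ungrafted beads with deionized water until the washings have a low, steady conductivity. Leftover grafting reagent would otherwise count as bound acid.
2. Dry and weigh an aliquot of each suspension to establish the mass being titrated.
3. Dilute matched masses to equal volumes, add a small, equal excess of HCl, and purge with nitrogen to remove carbon dioxide.
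4. Add standardized NaOH in small increments at constant temperature, letting each reading settle. Your existing curves will serve if they were collected this way.
5. Correct for dilution, fit lines to the three regions, and take the volume between the two intersections.
6. Calculate acid content in nmol/mg as 10⁶cΔV/m, where c is the base concentration in mol/L, ΔV is that volume in mL, and m is dry mass in mg.
7. Subtract the ungrafted value, because silica also consumes base. This correction is approximate, since grafting can alter the silanols.
8. Repeat on three aliquots and report the mean, standard deviation and background.

If the increase clearly exceeds the replicate scatter, you can conclude that grafting added acid groups. Report it as total titratable carboxyl content and compare it with your lot specification as usual.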